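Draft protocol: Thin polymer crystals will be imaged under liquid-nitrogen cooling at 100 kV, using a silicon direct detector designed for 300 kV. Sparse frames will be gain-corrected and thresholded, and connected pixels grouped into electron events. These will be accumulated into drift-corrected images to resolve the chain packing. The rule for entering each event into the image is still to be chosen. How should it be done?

Comments: The open step infers a point of arrival from an extended trace. Averaging is tempting, but a trace with a faint, one-sided fringe has its average displaced toward that fringe. Here the traces are charge clusters, and displaced counts would make the chains look less ordered than they are.

On one detector model at 120 kV, brightest pixels outperform centroids for events of at least five pixels, probably because backscatter supplies such a fringe. Uniform spreading outperforms both. Your voltage and camera may behave differently, so test the rule before adopting it.

1. Form two independent half-images for each event size, using equal counts and identical drift corrections.
2. Set the cutoff where their correlation deteriorates sharply, trying five pixels first.
3. Enter smaller events at their sub-pixel centroids.
4. Render the remaining events by centroid, by brightest pixel, and by adding 1/N to each of their N pixels.
5. Adopt the 1/N rule for these large events if, as expected, it gives the best signal-to-noise at the chain spacing.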